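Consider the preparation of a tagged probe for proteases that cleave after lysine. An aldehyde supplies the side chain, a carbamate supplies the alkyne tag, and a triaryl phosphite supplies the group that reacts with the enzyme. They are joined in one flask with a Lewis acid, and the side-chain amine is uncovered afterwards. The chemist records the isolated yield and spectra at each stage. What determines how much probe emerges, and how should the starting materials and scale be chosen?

Use 5-azidopentanal as the aldehyde, choose the catalyst and solvent for the particular phosphite, and uncover the amine with polymer-supported triphenylphosphine. The reasons follow from how the product forms.

The aldehyde must form an imine with the external carbamate before phosphorus can add. In mono-Boc aminopentanal, the internal nitrogen competes by closing a six-membered ring. A second Boc should prevent this, yet the yield stays at or below 5%, possibly because the Lewis acid removes it. Phthalimide moves the difficulty to deprotection, where hydrazine can cleave the esters. An azide cannot close that ring and is reduced mildly, and it permits about 60–70% condensation.

The sequence is therefore as follows.

1. Convert 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours. Extract with ether, removing inorganic azide by washing before any exposure to dichloromethane, acid or copper. Because small azides can explode, use small quantities and a shield, and never distil.
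2. Form the aldehyde with Dess-Martin periodinane in dichloromethane over 4 hours, from 0 °C to room temperature.
3. Condense with pent-4-yn-1-yl carbamate and the phosphite for 16 hours at room temperature. Phenyl esters call for catalytic copper(II) triflate in dichloromethane, and 4-acetamidophenyl esters for boron trifluoride etherate in acetonitrile. Conditions for 4-chlorophenyl esters must be screened. Since copper(I) promotes cycloaddition, omit reductants.
4. Apply the phosphine resin in THF for about 72 hours at room temperature, with water to hydrolyse the iminophosphorane, and filter.

Successive yields multiply, so starting moles = required moles/(y1 × y2 × y3 × y4), where each y is a fractional step yield. The figure above estimates only y3 and rests on few examples, so measure all four in a pilot.

Finally, establish azide loss by infrared and retention of the alkyne and both esters by NMR and mass spectrometry. Since reversible inhibitors can also leave gel bands, validate the probe with progress curves, jump dilution and inhibitor-pretreated controls.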